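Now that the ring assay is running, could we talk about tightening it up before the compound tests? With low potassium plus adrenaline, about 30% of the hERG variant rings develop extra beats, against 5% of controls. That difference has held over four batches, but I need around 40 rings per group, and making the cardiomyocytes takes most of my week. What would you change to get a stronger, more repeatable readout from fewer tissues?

I would first replace the yes-or-no endpoint with a threshold for each ring. At 30% versus 5%, you do need about 35 to 40 per group, and detecting partial drug rescue would take far more.

1. Step the challenge. At your usual adrenaline concentration, try 5.4, 4, 3, 2.5 and 2 mM potassium for five minutes each. Score the first step producing ectopy and the extra beats per minute, retaining nonresponders as beyond the last step.
2. Add pauses, which favour early afterdepolarisations when hERG current is low. Pace at 2 Hz for 20 beats, stop, and repeat three times. If spontaneous beating fills the pause, use the slowest steady pacing that captures.
3. Measure repolarisation with a voltage dye or field potentials, so that every ring gives a number. Keep ectopy as confirmation.
4. Test each ring before and after compound, with vehicle time controls, once you know that repeat challenges agree.
5. Hold temperature at 37°C, fix tissue age and magnesium, and make adrenaline fresh because it oxidises.

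Pilot this with about ten rings per genotype, then calculate group sizes from the variance. If separation stays weak, titrate E-4031 from about 3 to 30 nM, though it would confound compounds acting on hERG itself.

Some hERG variants also make sympathetic neurons hyperactive, a trigger that bath adrenaline may miss and beta-blockade may not stop. If you need to test compounds against that, fuse variant sympathetic organoids to the rings, give 30 µM nicotine under 100 nM atropine, and score the first 30 seconds against neuron-free rings. This takes about twelve weeks and may not save tissues, so pilot it with your variant.

To get your week back, freeze large cardiomyocyte lots and confirm that thawed cells retain the phenotype.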